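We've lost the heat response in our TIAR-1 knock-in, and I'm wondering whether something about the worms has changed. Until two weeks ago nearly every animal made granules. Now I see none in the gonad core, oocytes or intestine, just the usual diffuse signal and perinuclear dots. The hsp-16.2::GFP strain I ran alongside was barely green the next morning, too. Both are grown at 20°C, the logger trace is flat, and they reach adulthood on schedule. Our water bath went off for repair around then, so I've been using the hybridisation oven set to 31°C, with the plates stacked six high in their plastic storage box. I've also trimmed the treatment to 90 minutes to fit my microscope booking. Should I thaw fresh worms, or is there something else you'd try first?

I wouldn't thaw yet, because your worms are almost certainly not getting hot enough. Two different strains lost their responses just as the heating method changed, and the weak hsp-16.2 signal points to a low dose. Stacked plates inside a plastic box warm very slowly in air, so they may spend most of those 90 minutes below 31°C.

Borrow a water bath, submerge Parafilm-sealed plates individually at 31°C, and go back to your original duration. A tub of water equilibrated in the oven overnight also works. Failing that, lose the box and move the worms onto prewarmed plates in a single layer on a metal block. Start earlier to fit your booking, and image within about ten minutes, since the granules dissolve during recovery.

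For a quick check, put a probe in the agar of a dummy plate in the middle of your current stack and follow it for 90 minutes. Measure the oven's air too, as its display may be off this close to room temperature. Then run both strains with your current setup, in water for 90 minutes, and in water for the original time. That will show whether you can keep the shorter treatment.

Thawing is only worthwhile if the reporter comes back brightly under your original conditions while TIAR-1 stays diffuse in well-fed young adults.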